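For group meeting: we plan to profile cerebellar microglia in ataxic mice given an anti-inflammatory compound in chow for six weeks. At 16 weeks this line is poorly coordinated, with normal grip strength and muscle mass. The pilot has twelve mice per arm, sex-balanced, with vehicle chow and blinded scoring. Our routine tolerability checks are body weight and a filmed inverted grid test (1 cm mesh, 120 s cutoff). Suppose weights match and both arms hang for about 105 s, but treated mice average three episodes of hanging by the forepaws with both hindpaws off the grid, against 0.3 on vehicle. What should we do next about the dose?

Matching weights argue against general illness or refusal of the chow, but the hang times reassure us less. At 105 s against a 120 s cutoff, many animals are probably at the ceiling, and good forelimbs can conceal poor hindlimbs. A tenfold difference in forepaw hanging therefore deserves an explanation. With blinded scoring and balanced sexes we have little reason to blame the scorer or the allocation, provided the episodes are spread across the treated arm.

The tempting explanation is hindlimb weakness caused by the compound. That would be a natural reading in mice that otherwise climb competently, but ours are strong and clumsy. Such a mouse can last almost the whole trial by hooking in all four paws and staying still, and it mainly risks losing its footing when it steps. Our vehicle figure of 0.3 might therefore describe animals that hardly move. If treatment makes them more willing or able to travel, they could dangle more often with no loss of strength, and catching the mesh again could even reflect better control.

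Ataxia alone cannot explain the gap, since both arms share the genotype, but the compound could have worsened it. So weakness, poorer paw placement and greater activity could all yield this count, with different implications for dosing. Cutting the dose now risks giving up the exposure we need to affect microglia, while declaring it tolerated risks profiling injured animals.

The films should separate these possibilities. Extra activity predicts more steps, no more slips per step, and prompt regripping. Harm predicts more slips per step, hindpaws letting go at rest, or repeated failure to lift them back.

We will hold the dose where it is and rescore the existing videos blind for movement and hindpaw recovery, treating each mouse as the unit. We will lower it only if they show impairment after allowing for activity. We are confident the count alone cannot justify a change, although toxicity remains a real possibility.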